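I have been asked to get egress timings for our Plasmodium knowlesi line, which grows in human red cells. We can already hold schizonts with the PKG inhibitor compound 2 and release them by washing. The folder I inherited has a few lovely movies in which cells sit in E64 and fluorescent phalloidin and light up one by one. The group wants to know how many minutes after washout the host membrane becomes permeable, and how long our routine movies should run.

Most people would simply time the phalloidin signal in those movies, since E64 stops the cells bursting and makes scoring easy. But a step that survives an inhibitor can still run late. In P. falciparum, E64 can roughly double the time from washout to vacuole rupture and poration, and widen the spread. I could end up reporting the drug's delay as a feature of the species.

So I will wash into 37°C medium containing phalloidin and no E64, start the clock at washout, and begin filming at a fixed time as early as I can. I will record a pilot of about 30 minutes, extend it if cells are still bursting, and set our routine window from that distribution. If poration is too brief to catch, host rupture gives its upper bound. Cells already burst count as at or before the first frame, and I will report the fraction that never bursts.

Results differ between labs, and knowlesi may behave differently. A separate E64 arm from the same culture will show whether the delay occurs here.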